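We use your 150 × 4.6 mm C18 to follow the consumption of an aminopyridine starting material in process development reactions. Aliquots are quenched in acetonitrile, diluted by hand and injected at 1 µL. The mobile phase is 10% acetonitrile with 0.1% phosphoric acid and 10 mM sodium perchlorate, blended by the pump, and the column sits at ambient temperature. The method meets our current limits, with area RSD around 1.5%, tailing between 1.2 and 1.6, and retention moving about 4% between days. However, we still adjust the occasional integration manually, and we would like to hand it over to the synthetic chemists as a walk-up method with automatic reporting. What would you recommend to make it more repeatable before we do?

The method is basically sound. I'd first premix the eluent and control the temperature, the likeliest sources of drift.

1. Prepare the eluent by weight in one bottle, since retention depends on both acetonitrile and perchlorate.
2. Hold the column at 30 to 35 °C.
3. Standardize the dilution using mobile phase, dilute fivefold further and inject 5 µL. This should improve precision and peak shape, but confirm that quenched samples remain stable and dissolved. With a dilute counterion, even 1 µL of strong solvent may distort peaks unpredictably. That is uncertain for your system, so overlay six injections of each preparation, and try 20 mM perchlorate if shapes still vary.
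4. Test fixed integration settings on previously adjusted chromatograms, especially near complete conversion, then lock them. Overlapping peaks need better separation instead.
5. Add a guard column, scheduled washes and a daily check standard, with automatic flags for retention, area and tailing.

Before handover, have two chemists run it unaided for a week.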